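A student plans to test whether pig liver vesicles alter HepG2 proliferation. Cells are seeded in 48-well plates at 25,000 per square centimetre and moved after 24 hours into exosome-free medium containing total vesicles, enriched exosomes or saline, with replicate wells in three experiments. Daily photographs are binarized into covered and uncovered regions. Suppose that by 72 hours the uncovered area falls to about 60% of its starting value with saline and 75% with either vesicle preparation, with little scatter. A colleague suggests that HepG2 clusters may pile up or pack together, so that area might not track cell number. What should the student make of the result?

Converting the readings to covered area shows how much packing could matter. At roughly 300 square micrometres per cell, seeding covers about 8% of the surface, rising to perhaps 12% when treatment starts. Uncovered area then falls from 88% to about 53% with saline and 66% with vesicles, giving coverages of 47% and 34%. Neither culture is running out of space.

These rough figures represent two doublings of area with saline and one and a half with vesicles, or doubling times near 36 and 48 hours. The control value is ordinary for HepG2, so area appears to keep reasonable pace with cell number. HepG2 cells do pile up, especially in larger, older islands, but packing shared by all wells would tend to compress a growth difference.

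For packing alone to explain the gap, both vesicle preparations would have to fit about 40% more cells into each unit of covered area than saline does. That is possible, but it requires a substantial treatment-specific change that nothing here suggests, and it should show as tighter or more domed islands in the existing photographs.

The student should read the result as a modest slowing of net growth by both preparations, with roughly a quarter to a third less final coverage and no evident extra effect of exosome enrichment. Clustering is unlikely to overturn that reading. The measurement should be reported as coverage, which does not by itself distinguish slower division from increased cell loss.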